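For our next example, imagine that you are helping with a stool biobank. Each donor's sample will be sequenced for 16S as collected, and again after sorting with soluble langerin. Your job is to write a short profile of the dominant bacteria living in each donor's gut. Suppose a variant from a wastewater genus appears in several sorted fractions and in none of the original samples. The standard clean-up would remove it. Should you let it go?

Variants seen only after langerin or MGL sorting of human feces can match strains that really bind. If you were seeking binders, you would keep this one unscored and test each matching species in culture, demanding blocking by sugar and by EGTA. But look at your assignment, which is to profile dominant residents. Whether this variant is a rare cell or stray DNA, it isn't dominant, and no binding result could show that it lives in the donor. So apply the standard clean-up and write your profiles from the unsorted samples.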